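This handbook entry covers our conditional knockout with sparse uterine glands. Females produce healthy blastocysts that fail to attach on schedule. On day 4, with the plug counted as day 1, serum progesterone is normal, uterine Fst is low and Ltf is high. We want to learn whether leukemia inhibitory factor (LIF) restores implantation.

Give LIF when the mutant becomes receptive, because slow progesterone priming can make day 4 too early.

1. Compare mutant Ihh, Fst and Ltf on days 4 and 5 with day 4 controls, since each line's lag needs measuring.
2. If they normalize on day 5, inject 50 µg intraperitoneally at 09:00. If they never recover, waiting probably won't help.
3. Score blue dye sites on day 6 against vehicle-treated mutants, because some implant unaided.
4. If decidualization stays weak, induce diapause with ovariectomy and progesterone, then give estradiol plus LIF, to test longer priming.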